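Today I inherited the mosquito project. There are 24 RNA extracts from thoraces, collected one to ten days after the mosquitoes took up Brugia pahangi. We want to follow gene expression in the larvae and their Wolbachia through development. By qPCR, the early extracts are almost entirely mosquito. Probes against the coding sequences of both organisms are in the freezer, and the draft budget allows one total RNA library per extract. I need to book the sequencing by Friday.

Can one library serve both? Wolbachia capture might give 90% coding reads, but that tells me little about the worm. Its rRNA can come through without being baited and pile up as multimappers. I should expect only 20-30% of worm-mapped reads to count, with day one at the bottom, against about half if I select poly(A) RNA first.

So I'll split every extract that can spare it, capturing the worm from a poly(A) library and Wolbachia from total RNA. I also need to confirm that the probes match my counting annotation, screen them against worm, bacterial and mosquito rRNA, and drop gene models overlapping rRNA.

Depth is desired counts / (target-mapped fraction × coding fraction). Guessing that half the reads map to the worm, I need 4 million / (0.5 × 0.45), or about 18 million reads, for four million counts, plus extra for duplicates.

These figures have thin support and labs disagree. I'll pilot my lowest-burden extract, map to all three genomes with multimappers kept, check the rRNA share and recalculate. Afterward, I'll subsample to see whether gene detection plateaus.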